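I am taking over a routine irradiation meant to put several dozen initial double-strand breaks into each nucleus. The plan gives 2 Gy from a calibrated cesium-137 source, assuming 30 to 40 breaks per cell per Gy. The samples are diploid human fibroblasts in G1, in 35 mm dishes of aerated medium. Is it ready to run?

The dose rests on a stock number, and those mislead when the new material differs from the material behind them. A culture-adapted control, for instance, can overpredict sequencing yield from field isolates of a bird virus.

In C. elegans mid-pachytene nuclei, standard break yields can overpredict induced RAD-51 foci threefold at one hour, for unknown reasons. Reports are mixed, so there I would check the gain, about 0.7 per Gy, by counting.

But that error involves a change of organism or readout. My number is the textbook yield of initial breaks in diploid mammalian cells, exactly what I want. I expect 60 to 80 breaks, and will give 2 Gy as written.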